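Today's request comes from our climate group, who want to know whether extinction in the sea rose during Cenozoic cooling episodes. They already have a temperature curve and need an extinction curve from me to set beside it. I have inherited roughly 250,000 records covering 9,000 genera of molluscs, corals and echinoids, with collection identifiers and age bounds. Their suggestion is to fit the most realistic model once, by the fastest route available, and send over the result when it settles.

The comparison depends on extinction times, and those depend on preservation rates. With this many genera I need PyRate's Gibbs sampler, since Metropolis-Hastings would be too slow. My main decision is to drop -mG, the Gamma model of preservation variation among lineages. Paired with Gibbs, it can leave each replicate looking converged at a quite different preservation rate. A flat trace and high effective sample size (ESS) only describe where that chain has been. Nobody has established the size or direction of the error, so I couldn't repair it later.

First, I'll add records from either side of the target interval to limit edge effects, then generate ten age-randomised datasets, giving all fossils in a collection one shared age.

Second, I'll select the preservation model using -PPmodeltest, with any shifts at stage boundaries. Setting -pP 1.5 0 estimates the prior's rate from the data. That gamma prior is separate from -mG and can stay.

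Third, I'll run Gibbs without -mG for 10 million iterations, discard 10%, and continue until every ESS is above 200.

Fourth, I'll plot all ten preservation curves together and inspect every bin. Pooling first would pass off stuck chains as dating uncertainty. If the curves diverge badly, I'll start independent chains on identical ages, where dating cannot explain any disagreement.

Fifth, I'll put a manageable subset through both samplers. Their rates and times should sit almost exactly on the one-to-one line.

Sixth, because Gibbs blurs diversification rates, I'll take each replicate's mean origination and extinction times from -ginput into LiteRate. I'll begin with 200 million iterations, check convergence, and pool after burn-in. That gives the climate group their curve.

My covering note will explain that lineage differences in preservation are unmodelled, and that matching samplers don't prove them harmless. If they could affect the cooling comparison, I'll try -mG under Metropolis-Hastings on smaller groups.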